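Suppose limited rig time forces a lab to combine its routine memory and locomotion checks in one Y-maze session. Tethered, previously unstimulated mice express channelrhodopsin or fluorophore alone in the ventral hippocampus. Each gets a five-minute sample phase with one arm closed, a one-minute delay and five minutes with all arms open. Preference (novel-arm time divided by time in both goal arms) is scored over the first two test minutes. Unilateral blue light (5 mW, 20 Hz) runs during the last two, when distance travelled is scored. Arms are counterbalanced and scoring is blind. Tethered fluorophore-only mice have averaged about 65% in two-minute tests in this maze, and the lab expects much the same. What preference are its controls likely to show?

The 65% comes from tethered fluorophore-only mice in two-minute tests in this maze, so I need to know whether the combined session changes anything for the controls before or during scoring.

The obvious addition is the light. Mice without channelrhodopsin can still see blue flashes, and illumination can warm tissue slightly, so either could alter exploration. But the test lasts five minutes, with preference scored from minute zero to two and light delivered from minute three to five. The score is complete a full minute before the first pulse. The sample phase and delay are also unstimulated, and these mice have never been stimulated before, so there is no earlier exposure to carry over.

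Next I wonder about the longer test. Novelty wears off as the new arm is explored, and a five-minute average could drift towards 50%. Only the first two minutes count, though, which matches the historical window, and a mouse cannot know that it will be left in for three more.

The tether could restrict movement or bias turning, but the earlier mice were tethered too. Counterbalancing spreads any fixed arm bias across novel and familiar assignments, and blind scoring guards against the lab's expectation creeping in. Light cannot obscure the video during the preference window because it is still off. Start-arm time is excluded from the ratio, so chance is 50%, and 65% represents a moderate novelty preference that is reasonable after a one-minute delay.

Any effect of the light on controls would therefore fall on the distance measurement, and I find nothing in combining the checks that should shift the earlier memory score. Allowing for ordinary sampling variation between cohorts, I expect the controls to show about 65% novel-arm preference.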